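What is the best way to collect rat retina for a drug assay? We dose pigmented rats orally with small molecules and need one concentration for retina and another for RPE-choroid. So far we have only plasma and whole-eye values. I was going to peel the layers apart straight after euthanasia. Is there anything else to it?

Fix each globe for 90 minutes at room temperature in 2 mL of 10% neutral buffered formalin before peeling, having sampled the fluids in situ. Unfixed retina drags pigment along, and a trace can double the reading for a melanin-binding drug. Firmed layers part more cleanly.

Expect little drug loss in pigmented eyes, though albino tissues may read up to half low. Evidence is limited, so compare fixed and fresh fellow eyes for each drug and strain, pooling retina, RPE-choroid and sclera. That checks overall loss, but cannot detect redistribution.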